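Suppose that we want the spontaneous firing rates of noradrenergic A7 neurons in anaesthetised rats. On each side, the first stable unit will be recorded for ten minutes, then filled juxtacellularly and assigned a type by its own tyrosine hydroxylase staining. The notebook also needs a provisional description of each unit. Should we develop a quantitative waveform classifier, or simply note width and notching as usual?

Filling a cell can disturb its firing, but the rates are collected beforehand. A subtler issue is judging by stereotyped appearance, which can lose genuine cases when it controls what gets examined. Ultrasound maps, for instance, can lose faint vessels when only the brightest echoes are retained. In A7, a width-and-notch screen misses putative noradrenergic cells that are better recognised by an onset-to-trough time above about 1.7 times their first phase.

For that loss to occur, however, the waveform must decide something. Here the first stable unit is filled whatever its shape, and staining determines its group. A smooth, fairly brief spike from a stained cell enters the noradrenergic average like any other.

A classifier would therefore change no assignment. Note width and notching as usual, and group the firing rates by staining.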